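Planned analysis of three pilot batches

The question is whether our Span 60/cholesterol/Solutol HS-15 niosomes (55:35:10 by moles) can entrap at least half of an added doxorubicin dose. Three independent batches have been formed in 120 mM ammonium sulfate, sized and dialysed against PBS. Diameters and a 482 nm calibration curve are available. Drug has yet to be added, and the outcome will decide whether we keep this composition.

A quick result from the standard liposome conditions, 60 °C in PBS, could wrongly condemn a usable composition. Heat seems to discharge the gradient in these vesicles, and PBS yields approximately half the entrapment of alkaline Tris.

The decision will therefore rest on room-temperature loading immediately after exchange into 0.1 M Tris, pH 9.0. We will mix 1.8 mL of vesicles with 0.2 mL of 1 mg/mL doxorubicin in saline and exclude light. Aliquots taken at 15, 30 and 60 minutes will be centrifuged at 4 °C. Supernatants and unspun samples, diluted alike in 1:1 isopropanol and Tris, will be read against matching standards. We will report 100 × (1 − supernatant concentration/total concentration) for every time point.

A pass will count only if vesicle-free drug stays dissolved and total drug is conserved. We will credit the gradient only with uptake beyond that of vesicles containing Tris on both sides. As the advantage of staying cool is not extensively documented, each batch will also supply a 60 °C comparison.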